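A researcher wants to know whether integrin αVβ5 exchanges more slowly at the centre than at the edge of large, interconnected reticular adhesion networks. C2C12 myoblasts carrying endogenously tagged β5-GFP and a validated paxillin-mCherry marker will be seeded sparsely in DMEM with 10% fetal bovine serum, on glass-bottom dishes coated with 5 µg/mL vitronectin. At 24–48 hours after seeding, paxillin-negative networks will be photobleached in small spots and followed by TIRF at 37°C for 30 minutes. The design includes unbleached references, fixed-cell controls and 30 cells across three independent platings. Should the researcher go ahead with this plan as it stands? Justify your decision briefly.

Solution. The measurement needs three things: a trustworthy label, interpretable recovery, and networks large enough to have a distinct centre and edge. Endogenous tagging avoids an inflated pool of free β5, and the validated paxillin marker excludes focal adhesions. Unbleached references and fixed cells account for imaging losses and reversible GFP darkening. Thirty minutes may not capture a plateau for such stable adhesions, but paired early recovery can still reveal a difference between positions.

Next consider the ligand. Vitronectin is the right coating for αVβ5, and serum supplies more, so a shortage is unlikely. Ligand alone, however, does not guarantee extensive networks, and nothing stated shows that these cells make them under these conditions.

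That leaves the cell state. Reticular adhesions are closely associated with flat clathrin lattices. In the muscle lineage, extensive lattices are characteristic of differentiated myotubes, whereas proliferating myoblasts tend to have coated pits and smaller plaques. Sparse seeding in 10% serum for one or two days keeps C2C12 cells undifferentiated. They also deposit fibronectin, whose engagement by α5β1 favours migration and opposes reticular adhesion assembly. The likely picture is β5 in focal adhesions and scattered small puncta. A bleach spot would then cover most of a structure, leaving no separate centre and edge to compare, however many cells were recorded. None of the listed controls addresses this.

The researcher should therefore not launch the three platings as planned. First image one dish of the tagged cells at 24 and 48 hours, looking for paxillin-negative networks several bleach spots across, alongside a dish grown to confluence and differentiated for about five days in 2% horse serum. Run the photobleaching in myoblasts only if such networks are common, and otherwise in myotubes if they provide them, with the conclusion limited accordingly. Absence of suitable networks in myoblasts seems more likely than not, though it is uncertain enough that this inexpensive look should decide it.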